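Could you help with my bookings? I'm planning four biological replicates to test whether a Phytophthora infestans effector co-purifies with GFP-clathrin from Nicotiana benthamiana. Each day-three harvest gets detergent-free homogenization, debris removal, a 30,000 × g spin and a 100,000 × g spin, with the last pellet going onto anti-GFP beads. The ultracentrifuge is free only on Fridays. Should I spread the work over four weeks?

Before booking, notice that every replicate leaves the same fraction behind. If a separation diverts the material you want, repeating it just reproduces the loss. Purifying a sugar-coated antigen on an antibody column has a similar catch: the column selects a subset with altered binding elsewhere, probably through its sugars, and more batches won't restore the rest.

Your 30,000 × g spin removes larger compartments, which in plants probably still carry clathrin. You could spend a month collecting consistent false negatives.

In this system, effectors co-purify mostly from that slower pellet and only weakly from the next, although both crude pellets contain bait and effector. Use your first Friday to capture each separately, without detergent. Compare total effector and effector per captured bait in eluates from equal tissue. If yours follows the pattern, run the remaining replicates from the 30,000 × g pellet on whichever days suit your plants, provided that you have another centrifuge that reaches that force.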